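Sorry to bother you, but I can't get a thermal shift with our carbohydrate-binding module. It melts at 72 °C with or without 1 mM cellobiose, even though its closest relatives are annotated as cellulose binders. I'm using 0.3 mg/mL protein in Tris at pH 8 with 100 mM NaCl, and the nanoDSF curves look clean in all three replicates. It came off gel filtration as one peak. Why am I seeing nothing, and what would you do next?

My best bet is that cellobiose is too short, or too dilute, to give a shift. Your protein sounds healthy, and I'd consider these explanations in order:

1. It needs a larger ligand. Type A modules bind crystalline cellulose surfaces and barely recognise small sugars, while type B modules usually want four to six glucose units. Try cellopentaose or cellohexaose at 1 to 2 mM.
2. Binding is too weak at 72 °C. With a millimolar Kd, 1 mM ligand gives little stabilisation. Try 10, 50 and 100 mM cellobiose, with matched sucrose controls for general stabilisation by sugar.
3. It prefers another glycan, since annotations transfer poorly. Screen barley beta-glucan, xyloglucan, xylan and glucomannan at about 1 mg/mL.
4. It needs calcium, as some families do. Repeat with 2 mM calcium chloride, both with and without ligand.

I'd do a pull-down first, because it tests cellulose binding directly. Mix 50 µg protein with 5 mg washed Avicel in 200 µL for an hour, spin, wash, and run the supernatant and boiled pellet on SDS-PAGE. Test phosphoric acid swollen cellulose alongside, with BSA and no-cellulose controls. Strong Avicel binding suggests type A, whereas binding mainly to swollen cellulose suggests type B.

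If both are negative, try native affinity gels containing 0.1% soluble polysaccharide, which can reveal binding that never moves the Tm.

As a long shot, stray metal such as zinc can survive gel filtration and may raise your baseline Tm. Treat protein, buffer and sugar separately with Chelex, recheck pH, and repeat the melts beside untreated samples. This can also strip native calcium, so include a sample with calcium added back.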